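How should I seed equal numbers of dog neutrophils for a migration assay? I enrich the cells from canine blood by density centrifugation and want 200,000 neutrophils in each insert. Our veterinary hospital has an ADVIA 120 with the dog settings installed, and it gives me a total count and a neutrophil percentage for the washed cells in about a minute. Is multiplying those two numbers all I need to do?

Use the baso-channel total, but get your neutrophil percentage from a stained cytospin or from flow cytometry with lineage markers validated for dogs. The volume per insert is then 200,000 divided by the product of the total concentration and the neutrophil fraction. For example, 2.5 million cells per mL at 80% neutrophils calls for 100 µL.

The machine's percentage depends on myeloperoxidase staining. Neutrophils lose part of that enzyme during isolation, however kindly you treat them, and the dimmer cells can be scored as monocytes without any warning. You would underestimate the neutrophils and seed too many, by an amount that could differ between preparations. The baso channel escapes this because it looks at nuclei. The dog's blood differential is no substitute, since the gradient changes the mixture.

The evidence for this is limited, and I would not assume a particular size of error in dogs. Run fresh blood and isolated cells from your first few animals, and see whether the neutrophils slide left on the peroxidase display while their baso position holds.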